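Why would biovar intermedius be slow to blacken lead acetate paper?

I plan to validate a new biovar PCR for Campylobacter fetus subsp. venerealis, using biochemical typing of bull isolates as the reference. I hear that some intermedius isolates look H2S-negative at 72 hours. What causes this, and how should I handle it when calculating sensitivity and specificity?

It does happen, but the cause is unsettled. Sluggish metabolism, a light inoculum and borderline strip sensitivity are all possibilities. Regardless, most such isolates turn positive by five days, so an early reference can make correct PCR calls look wrong. Confirm the subspecies with nahE plus ISCfe1, preferably using ISC2 primers, and reread all negatives on day five. Follow persistent negatives with L-cysteine transporter PCR, where 310 bp indicates venerealis and 714 bp an intermedius genotype. Calculate performance against the five-day phenotype, and show the strip-negative 714 bp isolates separately with both results.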